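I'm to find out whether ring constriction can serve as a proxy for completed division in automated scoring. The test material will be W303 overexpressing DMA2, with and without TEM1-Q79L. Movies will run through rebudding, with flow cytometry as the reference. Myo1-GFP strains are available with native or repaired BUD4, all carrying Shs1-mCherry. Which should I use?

Mitotic arrest could be confused with failed cytokinesis, but filming through rebudding covers that. What bothers me is treating versions of a stock as interchangeable, when their inherited quirks end up in the data. One wheat deletion line, for instance, keeps an unseen chromosome tip fragment, and so misplaces markers mapped with it alone.

My quirk is BUD4. TEM1-Q79L restores septin clearance and proliferation with either allele, but division by cytometry only with the native truncation, cause unknown. Pairing repaired movies with native cytometry would validate my proxy using cells that constrict without dividing on time.

I'll therefore vary BUD4 across control, defect, suppressor and combined strains. All eight get cytometry, spot assays and movies at two-minute intervals. I'll score clearance, constriction, division and growth separately, and test the proxy against cytometry only within the same strain.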